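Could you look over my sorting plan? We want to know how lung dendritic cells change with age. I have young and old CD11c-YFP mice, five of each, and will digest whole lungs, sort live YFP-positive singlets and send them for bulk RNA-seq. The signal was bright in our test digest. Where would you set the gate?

Most people would start by gating above a nontransgenic control and rerunning the sorted cells to check purity. That verifies fluorescence but leaves identity open. Alveolar macrophages and some monocyte-derived cells and lymphocytes express CD11c themselves. Excluding autofluorescence removes many alveolar macrophages, but other true reporter-positive cells remain.

Your measurement will be (1 − f)D + fC, where D and C are expression in dendritic cells and contaminants, and f is the contaminants' RNA share. If age changes f, you will see apparent regulation.

1. Define the cells independently of YFP. Collect CD45-positive, MHC-II-high, CD26-positive cells, excluding those bearing CD64, Siglec-F or T, B and NK lineage markers.
2. Set boundaries using single-color and fluorescence-minus-one controls.
3. At both ages, compare this fraction with total YFP-positive cells by qPCR. Expect *Flt3* and *Zbtb46* to hold or rise while *Mertk*, *Siglecf* and *Ncr1* fall.
4. Examine the discarded cells for lost dendritic subsets, then lock the gates.
5. Inspect the final libraries. Several macrophage markers climbing together suggest carryover.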